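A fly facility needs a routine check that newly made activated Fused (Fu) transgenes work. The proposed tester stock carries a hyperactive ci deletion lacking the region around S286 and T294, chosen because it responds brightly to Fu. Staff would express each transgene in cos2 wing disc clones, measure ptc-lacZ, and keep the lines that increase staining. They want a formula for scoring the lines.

This screen could discard working transgenes, because active Fu may dim the tester.

Write clone activity as B + F, where B is the Fu-independent baseline and F is the Fu effect. Removing Cos2 stops Ci processing and raises B, perhaps almost to the maximum for an activating deletion. The screen assumes that F stays positive. It does for Ci with intact Fu sites, whose activity roughly doubles. When a site cluster is missing, F without Cos2 is usually near zero or negative. The tester's bright response was obtained with Cos2, which probably helps Fu use the remaining sites.

Therefore, check any tester against S218, S286/T294, S1230 and S1382, and score transgenes on wild-type Ci at a fixed dose. Measure smo cos2 clones with and without the transgene, and divide each intensity by the wild-type anterior-posterior border intensity from that experiment. These ratios give B + F and B. Subtract, and test two-sided.

Support for the inhibition is narrow, so check it by running a proven Fu transgene on the deletion with and without Cos2.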